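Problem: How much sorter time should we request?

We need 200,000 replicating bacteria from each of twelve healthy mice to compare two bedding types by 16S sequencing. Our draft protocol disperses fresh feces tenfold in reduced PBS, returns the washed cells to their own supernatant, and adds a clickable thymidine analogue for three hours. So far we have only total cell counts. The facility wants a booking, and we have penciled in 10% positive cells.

Change the incubation medium before booking. Tenfold-diluted fecal supernatant gives essentially no labeling with the analogue, EdU, probably because it cannot support replication. Longer sorting cannot recover an absent signal. Adding an equal volume of reduced brain heart infusion (BHI) broth gives labeling close to that in pure broth.

Run a pilot, working anaerobically until fixation.

1. Disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. Remove debris at 700 × g for one minute. Pellet the cells at 6,000 × g for three minutes and keep the supernatant.
3. Mix the supernatant 1:1 with autoclaved, reduced BHI containing hemin.
4. Wash and resuspend the cells in reduced PBS, then dilute them 1:10 into the mixture. Also prepare a no-EdU tube and a pure-broth tube with EdU.
5. Incubate with 20 µM EdU for three hours at 37°C.
6. Fix every tube in 40% ethanol, click with 5 µM far-red fluorescent azide, wash, and counterstain with SYBR Green.
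7. Divide positive events by all DNA-stained cells, then subtract the same fraction from the no-EdU tube.

If only the pure-broth tube labels, suspect the medium. The 1:1 ratio rests on healthy mice in one laboratory, so if it falls short, try 0, 25, 50, 75 and 100% broth and take the least that labels about as well as pure broth.

Now calculate the booking from your own cohort's value:

Sorting time = target cells ÷ (labeled fraction × event rate × recovery).

Sequence the starting community, whole incubated community, positive fraction and sheath fluid. Judge enrichment against the incubated community, since incubation and processing shift composition. Any bedding effect will describe replication potential in this medium, weighted toward abundant, fast-growing taxa. Confirm that a taxon can label before interpreting its absence.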